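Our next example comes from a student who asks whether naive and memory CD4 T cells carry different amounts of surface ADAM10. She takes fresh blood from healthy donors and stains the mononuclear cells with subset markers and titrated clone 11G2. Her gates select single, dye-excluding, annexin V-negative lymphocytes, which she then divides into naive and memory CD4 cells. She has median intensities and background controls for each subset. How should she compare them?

Both subsets come from inside the annexin V-negative gate, so neither has appreciable phosphatidylserine on its surface. That tells us she can use the ordinary analysis.

You would hesitate over 11G2 if she were comparing live cells with apoptotic ones. There, staining can all but disappear while the enzyme continues working, probably because exposed phosphatidylserine pulls the epitope down toward the membrane. She would then need an independent measure of abundance. Her gate has already excluded the cells in which that concern arises.

So she takes each subset's median fluorescence and subtracts that subset's own background. She divides the corrected memory value by the corrected naive value, giving one ratio per donor. She keeps staining conditions and instrument settings constant, checks compensation, and summarizes the log ratios with a confidence interval. Remember that her replicates are the donors, however many cells she acquires.

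If one subset is consistently brighter, she can reasonably report more surface ADAM10 per cell in that subset. This design gives her no special reason to add surface biotinylation.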